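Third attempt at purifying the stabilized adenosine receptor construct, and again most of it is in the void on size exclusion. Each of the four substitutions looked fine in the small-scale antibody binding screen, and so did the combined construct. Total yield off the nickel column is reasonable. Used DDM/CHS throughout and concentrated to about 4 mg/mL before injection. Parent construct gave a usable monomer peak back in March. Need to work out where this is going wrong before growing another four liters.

My best bet is that the combined mutant is less stable in detergent than the parent and aggregates during purification or concentration. Antibody binding only shows that some receptor folds, and nickel yield counts aggregate too.

Before growing more, I'll solubilize small pellets of the parent, the four singles and the combination side by side in fresh 1% DDM/0.2% CHS. I'll run analytical size exclusion, following GFP or blotting fractions for the tag, then repeat after ten minutes at 30 to 60°C to rank stability.

If only mutants aggregate in crude extract or melt early, I'll revert the offending substitution, or test the four triples if every single behaves. I also need to check that all four favor the same state, since agonist and antagonist stabilizing mutations can conflict.

If the extract is monomeric, I'll compare nickel eluate before and after concentration. For losses there, I'll keep a saturating ligand matched to that state present from solubilization onward, work at 4°C with 10% glycerol, remove imidazole promptly, and inject at about 1 mg/mL. LMNG/CHS is the next thing to try.

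If the parent now fails too, something has changed since March, so I'll check the detergent lots, cells and membrane prep. The four liters can wait until a small prep stays monomeric after concentration, with parent plus ligand as my fallback.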